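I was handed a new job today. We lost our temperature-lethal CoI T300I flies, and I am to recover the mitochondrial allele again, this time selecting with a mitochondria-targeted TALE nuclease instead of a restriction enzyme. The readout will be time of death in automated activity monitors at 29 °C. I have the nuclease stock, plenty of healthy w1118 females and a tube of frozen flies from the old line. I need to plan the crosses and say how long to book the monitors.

I can't predict survival until I know whose mitochondria I am mutating, whichever nuclease I use. T300I is temperature-lethal with leucine at CoIII residue 109, a variant that is harmless alone. Most stocks, including tested w1118, have proline, which rescues it, so my convenient females would probably give healthy mutants. I will sequence the mtDNA coding region of the frozen flies and candidate donors, choose the closest match with homoplasmic leucine, and pass it through females, since males cannot supply it. I will confirm both sites and run a pilot before booking.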